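Dear colleague,

A total flatters the component it is named after whenever other things slip into it. People isolating RNA-binding proteins collect material crosslinked to RNA, but free protein comes along, and more of it when complexes are present. Their separately processed control misses that excess, so binding looks stronger than it is.

People measuring maximum glycolysis count acid released by drug-treated cells. Yet sugar-free cells register some too, probably because acidification is overestimated or has another source. The first group needs to mix isotope-labeled crosslinked and control cells before extraction, and the second to measure identically treated sugar-free wells.

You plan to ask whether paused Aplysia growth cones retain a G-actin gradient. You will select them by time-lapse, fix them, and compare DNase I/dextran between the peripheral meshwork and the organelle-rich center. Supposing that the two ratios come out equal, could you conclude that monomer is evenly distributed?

Each ratio is a total, and equal totals can conceal unequal parts. Your counterpart to the free protein and unexplained acid is probe bound to filament pointed ends and mitochondria. In Aplysia cones this residue is highest centrally, though the evidence is slim and pausing might change it. A flat ratio could therefore lead you to dismiss real peripheral enrichment.

Before concluding anything, extract paused sister cones alive for 3–5 minutes in stabilizing buffer with 1% Triton, phalloidin and taxol. Wash, fix and stain them like the rest. Divide extracted by fixed-first DNase I intensity to get each region's residual fraction, f. A higher central f would point to a hidden gradient. Report your ratios both plain and multiplied by (1 − f), labeling that adjustment as unvalidated.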